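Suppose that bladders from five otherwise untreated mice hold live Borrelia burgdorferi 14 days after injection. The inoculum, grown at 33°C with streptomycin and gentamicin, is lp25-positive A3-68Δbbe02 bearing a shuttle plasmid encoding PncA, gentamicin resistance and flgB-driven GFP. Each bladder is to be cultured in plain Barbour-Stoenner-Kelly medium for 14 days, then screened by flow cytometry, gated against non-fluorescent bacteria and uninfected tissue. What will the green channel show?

The green channel should show a clear population of GFP-positive spirochetes in cultures from all five bladders, well above the non-fluorescent bacteria and uninfected tissue. Some dim or negative cells may appear alongside them.

Live spirochetes migrate out of bladder tissue and usually multiply to abundant numbers within two weeks in this medium. The flgB promoter is constitutive, so they make GFP without an inducer or antibiotic.

Could four weeks without gentamicin let the reporter disappear? The shuttle plasmid's PncA does not guarantee retention, because this strain already has pncA on lp25. However, Borrelia shuttle vectors use replication and partitioning genes from native plasmids and are generally fairly stable. With a doubling time of roughly 8 to 12 hours, the mouse and culture stages together allow at most about 55 to 85 generations. Even an illustrative loss of 1% per generation would leave around half the cells carrying the reporter, which would be easy to detect. Erasing the signal would take much faster loss or a large growth advantage for plasmid-free cells, and there is no good reason to expect either here.

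Partial loss could therefore lower the percentage of green cells, as could dying cells in an overgrown culture, but the bladder cultures should still score as GFP-positive.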